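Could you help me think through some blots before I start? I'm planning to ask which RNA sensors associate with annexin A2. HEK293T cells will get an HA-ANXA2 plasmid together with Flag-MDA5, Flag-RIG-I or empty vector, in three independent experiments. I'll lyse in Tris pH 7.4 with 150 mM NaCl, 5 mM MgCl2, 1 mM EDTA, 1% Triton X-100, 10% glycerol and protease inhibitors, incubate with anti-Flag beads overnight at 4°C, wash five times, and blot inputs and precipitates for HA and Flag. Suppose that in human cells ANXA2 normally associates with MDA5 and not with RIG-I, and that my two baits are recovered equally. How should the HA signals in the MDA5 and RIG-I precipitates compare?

Following HA-ANXA2 from the cell to the blot, it starts out divided between the cytosol, membranes and the actin cortex, with some bound to S100A10. My first question is whether it gets left in the pellet when you clear the lysate. Its phospholipid binding depends largely on calcium, and your buffer adds none. Although magnesium exceeds EDTA, EDTA binds calcium more tightly, so free calcium should stay low and plenty of ANXA2 should dissolve. Low calcium would cost you the signal only if the MDA5 association itself required it, and nothing here suggests that.

In the lysate, ANXA2 could find partners it normally wouldn't. Tagging and overexpression can create associations, but you have stipulated that the MDA5 one is natural, so extra protein should mostly make it easier to see. The more relevant possibility is spurious binding to RIG-I, perhaps bridged by RNA, since all three proteins can bind it. To erase the contrast, that binding would have to rival the real association after five washes, which is unlikely. A nuclease-treated aliquot would tell you whether any signal depends on RNA.

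On the beads, some complex will dissociate overnight and during washing, and most ANXA2 will leave in the unbound fraction. However, 150 mM salt and Triton at 4°C are ordinary conditions for preserving such complexes, and a small retained fraction is enough to blot. ANXA2 that sticks to the beads themselves will show up in your empty-vector lane.

With equal bait recovery and comparable HA inputs, you should see a clearly stronger HA band, at roughly 37 to 40 kDa, in the MDA5 precipitate. The RIG-I precipitate should be blank or close to the empty-vector background. Your plan is suitable as written, and that pattern would support selective association with MDA5, although it would not show direct contact.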